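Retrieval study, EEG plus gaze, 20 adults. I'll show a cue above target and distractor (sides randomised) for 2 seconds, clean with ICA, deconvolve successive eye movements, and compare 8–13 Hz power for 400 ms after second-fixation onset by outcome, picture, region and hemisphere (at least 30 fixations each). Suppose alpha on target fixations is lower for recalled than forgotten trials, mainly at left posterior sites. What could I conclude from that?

Let's start with what conventional alpha analysis assumes. It grew up with people holding their gaze still while isolated stimuli appeared, whereas our participants move their eyes every few hundred milliseconds. A 400 ms window can therefore include the next fixation, and it holds only three to five alpha cycles. ICA handles most of the ocular artefact, and deconvolution addresses the overlapping responses, while comparing second fixations on targets matches viewing order and picture role. We lose fine timing, but the comparison is reasonable.

Now we draw the left and right pictures, because posterior alpha also follows spatial attention. Randomising sides balances the trials we present, but not necessarily those recalled. Suppose, as a rough illustration, that accuracy is 80% for right targets and 70% for left targets. Right targets then make up about 53% of recalled trials and 40% of forgotten ones. That 13-point imbalance passes only about an eighth of the full right-versus-left alpha difference into our memory contrast. To explain the result, the direction effect would need to be roughly eight times the observed effect, even with that sizeable accuracy bias. We are also measuring after the eyes land, when the target is central, and a pure direction effect should tend to push the hemispheres in opposite directions. It is an unlikely main explanation, and adding target side or saccade direction to the model checks it using data we already have.

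We can therefore conclude that successful associative retrieval is accompanied by lower alpha power while people look at the target, with a left posterior scalp emphasis if the hemisphere interaction supports it. That fits the usual link between alpha desynchronisation and the processing of remembered information. Calling it target-specific requires a larger effect than on distractor fixations, and the result does not identify a cortical source or show that the alpha decrease or the look causes recall.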